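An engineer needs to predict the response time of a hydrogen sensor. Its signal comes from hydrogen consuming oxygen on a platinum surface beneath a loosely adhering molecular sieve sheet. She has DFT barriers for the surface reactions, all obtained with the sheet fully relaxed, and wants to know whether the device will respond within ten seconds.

What does her prediction currently assume? It assumes that the sheet slides to suit each intermediate. Its real position is unknown and can shift barriers by roughly 0.7 eV.

What should she add? She should repeat the pathway with the sheet's starting x and y fixed and z free, and calculate hydrogen entry through the sheet under both treatments.

How should she decide? She should solve two separate kinetic models, since differing barriers may not affect response time. Predictions straddling ten seconds leave the question open, and even matching absolute times need experimental checking.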